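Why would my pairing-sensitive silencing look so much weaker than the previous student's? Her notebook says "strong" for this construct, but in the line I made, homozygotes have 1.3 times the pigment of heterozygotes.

Your silencing may not be weak at all. A ratio of 1.3 needs comparing with the same reporter without the silencer at the same site. At some sites that control rises well above twofold, so measure its homozygote to heterozygote ratio and divide by yours. A sixfold control, for example, would mean 4.6-fold pairing-sensitive silencing, and a twofold control only 1.5-fold. Her "strong" may also have been a visual score or a description of her best line.

If the difference is real, insertion site is the likeliest cause, because the same element can silence strongly at one position and not at all at another. Check which site and orientation she used. Next come conditions: Polycomb silencing of mini-white is often weaker at lower temperatures, and age and sex both affect pigment. Finally, heterozygotes misclassified as homozygotes or an altered insert could mislead you, so confirm zygosity by PCR and sequence the element.

The quickest test is to raise her line, if it survives, beside yours at 25 °C, with a silencer-free control for each site if the insertions are targeted. Make all the heterozygotes with the same white-eyed stock and measure at least three batches of four-day-old females. Look at the eyes before grinding, since extraction hides mottling.

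If your ratio is well below the control's, carry on with your line. If only hers silences, use her landing site or, for random insertions, screen five to ten more lines.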